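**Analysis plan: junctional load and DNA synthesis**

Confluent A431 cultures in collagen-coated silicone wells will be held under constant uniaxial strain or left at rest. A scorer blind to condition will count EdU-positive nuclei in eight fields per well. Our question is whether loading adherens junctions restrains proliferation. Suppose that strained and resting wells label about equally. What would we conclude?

Equal labeling will leave the question open. In A431, stretch can conceal a junction-dependent decrease that appears once focal adhesion kinase (FAK) is inhibited, probably because stretch also stimulates growth through FAK. Since findings vary among laboratories, we will check our stock with parallel strained and resting wells, given vehicle or 10 µM PF-573228 from two hours before strain until fixation. With FAK blockade verified, a lower strained-to-resting EdU ratio under inhibitor will support masking. We will attribute that decrease to junctions if α-catenin knockdown, but not control knockdown, abolishes it under the same inhibition.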